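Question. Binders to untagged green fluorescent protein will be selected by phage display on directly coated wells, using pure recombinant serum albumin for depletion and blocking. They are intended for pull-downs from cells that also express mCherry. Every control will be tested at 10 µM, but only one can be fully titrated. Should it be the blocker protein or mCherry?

Model answer. Binders to tags or streptavidin are the familiar concern, but neither is used in this selection.

A library depleted on its blocker can still yield clones that bind a relative of the target within that blocker. Lysozyme binders selected in milk, for example, can bind α-lactalbumin with equal strength. A blocker protein therefore takes priority when it is related to the target.

This blocker, however, is one defined, helical protein, unrelated in sequence or fold to the target's β-barrel. Under these conditions the ordinary rule holds: give priority to homologues in the intended samples. The single albumin measurement serves as the unrelated control. Titrate mCherry, which shares the barrel, exactly as the target is titrated, and report Kd(mCherry)/Kd(target).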